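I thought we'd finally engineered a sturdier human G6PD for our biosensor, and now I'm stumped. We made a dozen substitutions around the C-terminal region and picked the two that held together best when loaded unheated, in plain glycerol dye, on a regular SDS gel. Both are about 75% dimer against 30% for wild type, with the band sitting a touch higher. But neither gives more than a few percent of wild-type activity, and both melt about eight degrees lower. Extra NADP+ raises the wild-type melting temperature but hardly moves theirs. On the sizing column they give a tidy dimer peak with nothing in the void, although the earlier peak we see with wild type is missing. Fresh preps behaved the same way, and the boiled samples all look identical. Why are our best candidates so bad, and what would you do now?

Your screen probably selected distorted dimers with a damaged structural NADP+ site, which the C-terminal region helps form. Even with plain dye, the running buffer supplies SDS. Healthy G6PD mostly dissociates in it, while these dimers persist and run higher despite being thermally unstable. They have an obstructed G6P pocket and can't form tetramers. That all fits the weak NADP+ response, low activity and missing earlier peak.

1. Keep these two as negative controls and rescreen the other ten, especially those resembling wild type. Score each dimer band as a fraction of its lane, counting excess slow dimer against a candidate. This pattern may not hold everywhere, so check it against your activities.
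2. Rank by starting activity and activity remaining after 20 minutes at a temperature that halves wild type's. Confirm that NADP+ still stabilises the winners.
3. Place new substitutions away from that site. Avoid the tail and subunit interfaces too, unless deliberately locking normal oligomers together with disulfides.
4. Meanwhile, try wild type with 10 to 100 µM NADP+ and trehalose. If it needn't be human, Leuconostoc mesenteroides G6PD is a biosensor standard that needs no structural NADP+.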